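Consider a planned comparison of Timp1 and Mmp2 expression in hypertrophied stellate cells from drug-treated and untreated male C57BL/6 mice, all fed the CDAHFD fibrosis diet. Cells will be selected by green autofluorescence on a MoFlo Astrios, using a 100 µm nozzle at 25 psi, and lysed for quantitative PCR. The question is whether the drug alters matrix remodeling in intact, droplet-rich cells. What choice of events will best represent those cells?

The natural first choice is the most granular green events. However, each event yields either an intact cell or an opaque, presumably damaged one without discrete droplets, and both are bright. Intact cells therefore number N × f, where N counts recovered cells and f is a fraction that fluorescence purity cannot reveal. At the highest side scatter f is near 1/4, and at medium scatter near 1/2, so changing bands roughly doubles the intact share. Check f by microscopy of pilot sorts from both groups, and collect the medium band throughout if its advantage is clear.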